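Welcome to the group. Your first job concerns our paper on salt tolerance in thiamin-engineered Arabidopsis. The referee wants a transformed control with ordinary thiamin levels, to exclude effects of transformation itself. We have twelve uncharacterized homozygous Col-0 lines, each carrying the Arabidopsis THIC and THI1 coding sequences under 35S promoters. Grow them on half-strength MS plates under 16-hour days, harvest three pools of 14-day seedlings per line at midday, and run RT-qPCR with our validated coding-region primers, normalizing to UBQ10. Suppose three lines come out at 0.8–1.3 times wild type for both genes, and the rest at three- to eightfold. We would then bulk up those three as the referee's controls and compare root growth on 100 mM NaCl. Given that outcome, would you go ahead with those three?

The referee asked for ordinary thiamin, and what we would have is ordinary transcript abundance in whole seedlings at one time of day. So I need to ask how safely one stands in for the other.

I am not much troubled by the assay. Three pools and validated primers should separate onefold from three- to eightfold, and UBQ10 is a reasonable reference in unstressed seedlings. Nor is it odd to find three quiet lines among twelve, since position effects and silencing are common. They may be exactly what we want.

But imagine we published them and someone then found that they had extra thiamin. How could that happen? Coding-region primers count native and transgene messages together. Native THIC has a riboswitch in its 3′ untranslated region that lowers its expression when thiamin diphosphate rises, and a coding-sequence transgene lacks that control. An active transgene could therefore push down the native message and leave a normal total. That would not explain normal THI1, which is somewhat reassuring, but native THI1 is so abundant in green tissue that a modest addition could go unnoticed.

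Timing and tissue add to the risk. Native THIC follows the clock, whereas 35S runs fairly continuously, so a midday match need not hold overnight. Both native genes are also expressed mainly in shoots, while 35S is active in roots. Our pools could hide extra expression in the very organ we will score. If those lines then tolerated salt, we might blame transformation for a real thiamin effect.

More qPCR would still leave us inferring the metabolite, whereas measuring it takes only another set of plates and a routine assay. I would therefore not commit to the three yet. Measure thiamin and its phosphates by thiochrome HPLC in their shoots and roots, alongside Col-0 and a high expresser, and use only lines that match Col-0. Seed can bulk meanwhile. I cannot say that any will fail, but I am confident that the qPCR alone does not qualify them.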